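Two-colour microscopy is meant to reveal which structure a protein occupies. However, membrane pits called caveolae often adjoin pits coated with clathrin, and protein on one can overlap the other. A third label, for clathrin, identifies the doubtful cases.

Extracting algae is meant to reveal which forms of selenium they contain. Selenite stuck to their surfaces enters the extract too, unless removed by phosphate washes. Both methods overestimate what is inside a boundary by including what lies against it.

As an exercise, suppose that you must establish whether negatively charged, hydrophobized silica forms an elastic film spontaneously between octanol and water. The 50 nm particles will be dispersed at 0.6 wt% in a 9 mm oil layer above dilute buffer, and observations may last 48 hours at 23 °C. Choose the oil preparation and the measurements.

The solution starts from noticing that an interfacial shear probe also includes adjacent material. Sediment above the interface corresponds to surface selenite, and can give an ever-increasing modulus even when charge repulsion prevents adsorption. Washing would disturb the interface, so this neighbour, like clathrin, must be tracked separately.

Dissolved water probably drives the settling by destabilizing the silica, so presaturated oil may increase the error. Compare dry, partly wet and saturated dispersions, plus dry dispersion over buffer, for 48 hours in vessels matching the cell. Record haze and supernatant concentration. If water accelerates loss, choose dried oil and use only moduli obtained before appreciable deposition. Test adsorption independently by pendant drop, where tension below a particle-free blank supports it once impurities are excluded.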